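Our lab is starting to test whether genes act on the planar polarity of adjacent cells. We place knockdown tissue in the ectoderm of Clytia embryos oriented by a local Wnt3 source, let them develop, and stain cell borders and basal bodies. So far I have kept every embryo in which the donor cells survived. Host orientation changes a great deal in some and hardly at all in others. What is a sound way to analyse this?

Survival is too loose a criterion, because living tissue that has only partly joined the epithelium can serve as an aboral pole and reorient distant cells with no knockdown at all.

Begin with shape, keeping yourself blind to basal bodies. Take deep cortical actin stacks of uncompressed embryos and compare each graft with intact ectoderm in side and surface views. A protrusion, a rosette or a smooth edge wrapped in elongated cells puts it in a separate group. Report that group's share for both knockdowns and otherwise identical controls, and test the gene using only the flush grafts left over.

Next, take each cell's direction as atan2(Δy, Δx), from apical centre to basal body, calling shifts under 1 µm unpolarised. Summarise circular mean and spread per embryo, within the graft and on each side. Expect core polarity knockdowns to reverse aboral neighbours while oral and lateral ones stay normal. Poor integration gives a radial arrangement instead. Check whether your unaffected embryos have grafts near the Wnt3 source, where reversal can be masked.

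Support for these distinctions is still modest, so verify findings without surgery, by injecting one blastomere at roughly 16 cells.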